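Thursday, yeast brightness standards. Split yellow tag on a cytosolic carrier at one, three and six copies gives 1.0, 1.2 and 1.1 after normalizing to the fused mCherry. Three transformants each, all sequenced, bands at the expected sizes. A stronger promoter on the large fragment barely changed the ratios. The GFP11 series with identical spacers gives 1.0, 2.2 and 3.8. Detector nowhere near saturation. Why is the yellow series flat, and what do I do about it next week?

My best bet is that the yellow array yields only about one mature fluorophore, because neighboring copies stick together, fold poorly or quench each other. The promoter result argues against fragment supply, and the GFP series largely clears the spacers and carrier.

Next week I'll cross the one- and six-copy tags with both large fragments, since the yellow substitution, T203Y, sits in 1-10. I'll subtract fragment-only backgrounds and excite mCherry directly. If flatness follows yellow 1-10, I'll try another variant. If it follows the array, I'll use my GFP11 arrays with yellow 1-10. Failing that, I'll model the array for hydrophobic contacts between repeats, then try trimming dispensable residues or adding terminal aspartates, screening at six copies because single tags hide stickiness. I'll also reread after two hours in cycloheximide, where rising ratios would suggest slow maturation.

Meanwhile, GFP11 is my standard, at its measured values. If I need yellow regardless, I'll build one to three intact mCitrines, codon-varied to limit recombination.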